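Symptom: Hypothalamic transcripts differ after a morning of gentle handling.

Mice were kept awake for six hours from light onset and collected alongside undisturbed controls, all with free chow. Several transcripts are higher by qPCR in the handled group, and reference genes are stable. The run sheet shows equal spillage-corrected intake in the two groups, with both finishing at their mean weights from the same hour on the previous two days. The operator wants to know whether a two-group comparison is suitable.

Assessment: Energy balance confounds this design when handled mice eat extra or lose weight, which can reach about 5% despite available food. Those outcomes call for intake matching or a fasted sleeping group, respectively. Here, intake was equal and time-matched weight held steady, so neither addition is needed.

Action: Run the ordinary two-group comparison on normalized expression. Report the differences as responses to sleep deprivation by gentle handling, with the usual caveat about handling stress. Feeding and weight responses are mixed across laboratories, so check both again in future cohorts.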